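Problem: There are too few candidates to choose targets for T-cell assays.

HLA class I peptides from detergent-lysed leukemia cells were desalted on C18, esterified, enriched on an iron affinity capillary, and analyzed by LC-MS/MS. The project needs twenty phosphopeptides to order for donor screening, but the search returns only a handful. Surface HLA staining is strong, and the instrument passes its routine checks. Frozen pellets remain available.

Likely cause: C18 can let hydrophilic ligands escape while concentrating detergents and polymers that suppress the remaining signal. Look for polymer ladders in an unenriched aliquot.

Remedy: Prepare another pellet using hydrophilic interaction (HILIC) cleanup before choosing targets.

1. Lyse with 100 U/mL Benzonase and 2 mM MgCl₂ so DNA does not plug the capillary. Remember that EDTA ties up magnesium.
2. Pack a tip with 10 µL of polyhydroxyethyl aspartamide. Rinse with 100 µL each of 0.5% formic acid, binding solvent (90% acetonitrile, 20 mM ammonium formate, pH 3), 200 mM ammonium formate, and water. Equilibrate twice with binding solvent.
3. Dissolve the dried peptides in 10 µL of 200 mM ammonium formate, add 90 µL acetonitrile, and load.
4. Wash with 100 µL binding solvent. Elute twice with 100 µL of 50% acetonitrile/0.2% acetic acid.
5. Dry completely. In a hood, esterify twice with anhydrous 3 M methanolic HCl for just 15 minutes each time, then enrich.

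Verification: The benefit for phosphopeptides specifically is not established, so track standards spiked before cleanup.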